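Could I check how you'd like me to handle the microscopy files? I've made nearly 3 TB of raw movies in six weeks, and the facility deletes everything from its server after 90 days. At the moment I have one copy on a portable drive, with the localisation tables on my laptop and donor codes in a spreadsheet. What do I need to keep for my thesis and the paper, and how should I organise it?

Please keep all the raw movies for now, and get a second copy onto backed-up institutional storage this week. Your oldest files have only about seven weeks left on the server.

1. Ask IT for space to cover the project, allowing about 2 TB a month at your current rate. Verify transfers with checksums, and keep the portable drive in a separate location.
2. For the thesis and paper, retain the raw data and metadata behind every result, including controls, calibrations and runs excluded from analysis. Keep localisation tables, scripts, software versions and settings too. Ten years is a common requirement, but check our funder's policy.
3. Use one folder per experiment, named by date and experiment ID, with raw, processed and results subfolders and a short README. Make raw files read-only.
4. Keep one index linking each movie to its donor code, condition, notebook entry and eventual figure.
5. Back up your laptop tables today, and put scripts in Git.
6. Store anything linking codes to donor identities separately, in the restricted location our ethics approval specifies.

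Lossless compression will save space, and we can agree which alignment tests and failed acquisitions to delete once they're logged. At publication, we can deposit the supporting data in the BioImage Archive, if donor consent allows.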